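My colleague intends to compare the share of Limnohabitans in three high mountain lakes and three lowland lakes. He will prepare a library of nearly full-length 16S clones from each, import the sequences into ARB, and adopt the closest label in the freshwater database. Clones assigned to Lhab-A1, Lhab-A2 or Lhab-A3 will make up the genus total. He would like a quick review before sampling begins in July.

The total needs one change. Lhab-A1 and Lhab-A3 hold at genus level, but Lhab-A2, in the database version where this is known, combines the Limnohabitans lineage LimD with GKS16, a relative of Polaromonas. However close the match, that label cannot give the genus, and an apparent altitude effect could partly reflect GKS16. Nor can he sort clones by lake type, as both lineages can occur together in mountain lakes.

He should list these clones as Comamonadaceae, tribe Lhab-A2. A workable way to refine that is to gather the tribe's references, add named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, and realign everything with his clones in MAFFT. Bootstrapping the existing ARB alignment would not test that alignment. His check is one bootstrapped tree from the new alignment, with FukuN55 and PIB-25 marking LimD, and GKS16 and JEG.e1 marking GKS16. The R-BT065 and Rho-BAL47 probe targets offer corroboration, since LimD carries both and GKS16 neither.

I would approve the comparison with well-supported LimD clones added to the total and all other Lhab-A2 clones listed separately.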